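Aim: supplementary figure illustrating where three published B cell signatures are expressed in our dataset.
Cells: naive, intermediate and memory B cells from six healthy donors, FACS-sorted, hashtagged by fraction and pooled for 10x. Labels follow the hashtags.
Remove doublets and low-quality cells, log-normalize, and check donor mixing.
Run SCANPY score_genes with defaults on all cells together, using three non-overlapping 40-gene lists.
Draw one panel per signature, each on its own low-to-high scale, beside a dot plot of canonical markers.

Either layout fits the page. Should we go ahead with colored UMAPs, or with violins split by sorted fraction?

A cell in this experiment is sorted by surface phenotype, tagged with its fraction, and pooled before capture. Its label is thus fixed independently of its transcriptome, and the signatures come from outside the dataset, so comparing scores across labels is not circular. Waiting during sorting and staining may induce some stress transcripts, but all fractions pass through the same steps, and pooling keeps fraction from being confounded with capture batch. Doublets, which could mimic intermediate cells, are removed along with damaged cells, and donor mixing is already checked.

After normalization, the cell receives three scores, each the mean expression of 40 genes minus that of expression-matched control genes. Scoring fractions separately would give each a different reference, but all cells are scored together, so values for one signature are comparable across fractions. Averaging 40 genes softens dropout, and the lists share no genes that would force agreement between panels. Magnitudes are not comparable between signatures, since each has its own genes and baseline. However, separate low-to-high scales make no such claim, and the aim is only to show where each is expressed.

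Finally, the cell is drawn. On a UMAP, it lands beside transcriptionally similar cells, possibly hidden beneath them, and its sorted identity is invisible without another key. Naive, intermediate and memory cells often form a continuum, so the reader would have to judge shades of color across uncertain boundaries. That view would be most useful for locating a subpopulation that cuts across the gates, which is not the stated purpose. In a violin, the same cell contributes directly to its known fraction, and shifts, overlap and any substantial second mode are visible. The grouping also pairs naturally with the neighboring dot plot of canonical markers.

Neither layout would mislead, but violins make better use of the independent labels. Go ahead with violins split by sorted fraction, leaving the analysis as planned.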